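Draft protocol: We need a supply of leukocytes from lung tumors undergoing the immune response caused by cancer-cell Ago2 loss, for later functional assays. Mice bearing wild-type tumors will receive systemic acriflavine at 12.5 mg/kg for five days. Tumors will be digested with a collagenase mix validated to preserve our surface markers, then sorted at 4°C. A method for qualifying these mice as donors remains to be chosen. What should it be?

Comments: Marker loss during digestion is the familiar concern, and the validated enzyme mix answers it. More consequential is that the cells being collected will themselves have been dosed. A genetic change in one tissue influences its neighbours indirectly, whereas a circulating compound also acts on them and their precursors, sometimes overturning the indirect effect.

Your harvest could therefore be both small and unrepresentative. Deleting Ago2 about triples tumor leukocytes and restrains growth through adaptive immunity. With this acriflavine regimen, budget for about half the untreated yield, from tumors whose slowing may need no T or B cells. Matching growth, reporter inhibition, knockout and rescue controls, and steady weight can all conceal that difference. Acriflavine also inhibits topoisomerases, which might injure dividing leukocytes, although host Ago2 inhibition is possible too. Findings differ among laboratories, so run a pilot before banking cells.

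1. Set up drug, vehicle, knockout and wild-type groups in immunocompetent and Rag2-deficient mice.
2. Measure CD45+ cells per milligram and their subsets around day five, and repeat later.
3. If numbers drop, examine blood, spleen and treated knockout tumors for losses that cancer-cell Ago2 cannot explain.
4. Use treated donors only if infiltration rises and growth control disappears in deficient hosts, matching the knockout. Otherwise, collect from untreated knockout tumors.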